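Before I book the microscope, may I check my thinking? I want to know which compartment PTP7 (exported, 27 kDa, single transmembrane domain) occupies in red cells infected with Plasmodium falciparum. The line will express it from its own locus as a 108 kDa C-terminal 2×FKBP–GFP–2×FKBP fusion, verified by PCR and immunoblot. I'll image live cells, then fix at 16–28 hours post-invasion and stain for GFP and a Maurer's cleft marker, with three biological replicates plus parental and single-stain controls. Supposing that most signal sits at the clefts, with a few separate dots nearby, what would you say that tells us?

The tag adds about 81 kDa to a 27 kDa protein, and exported proteins must unfold to cross the vacuole membrane, so I'd wonder whether it disturbs delivery. But failed export would leave signal inside the parasite or around its rim. Concentration at the clefts means the fusion got out and reached a specific destination, and neither GFP nor FKBP carries a cleft-targeting signal. Native-locus expression also makes overflow unlikely, while the immunoblot checks that GFP remains attached.

I'd conclude that PTP7 resides mainly at the Maurer's clefts at 16–28 hours. The separate dots could be vesicles or J-dots, though naming them would take their own markers. Go ahead and book.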